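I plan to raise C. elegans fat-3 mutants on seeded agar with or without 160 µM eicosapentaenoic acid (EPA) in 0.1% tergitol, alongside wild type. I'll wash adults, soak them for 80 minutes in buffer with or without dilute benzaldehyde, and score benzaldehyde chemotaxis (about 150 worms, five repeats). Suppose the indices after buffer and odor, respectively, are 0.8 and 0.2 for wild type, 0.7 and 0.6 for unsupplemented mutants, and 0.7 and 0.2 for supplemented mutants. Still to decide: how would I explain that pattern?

Your informative comparison is the drop after odor exposure within each group: 0.6 in wild type, 0.1 in unsupplemented mutants and 0.5 in supplemented mutants. Since fat-3 encodes the delta-6 desaturase needed to make the normal C20 polyunsaturated fatty acids, feeding EPA supplies a product downstream of the block.

One concern is that fat-3 worms are sluggish and generally less healthy, which could distort chemotaxis scores. To explain your pattern, though, that would have to keep the index high specifically after odor exposure. Both mutant groups score 0.7 after the same 80-minute soak in buffer, close to wild type, so they can detect benzaldehyde and reach it. Poor movement or soaking stress is therefore an unlikely explanation.

The other concern is that tergitol, rather than EPA, produces the rescue, perhaps by changing odorant uptake. If your unsupplemented plates also contain 0.1% tergitol, that is already controlled, and I would make sure they do. Even otherwise, a mild detergent that is washed off before conditioning would have to restore nearly the whole response while leaving baseline attraction unchanged, which is much less plausible than replacement of the missing lipid.

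I would explain the pattern as a defect in olfactory adaptation to benzaldehyde, caused by polyunsaturated fatty acid deficiency and almost fully rescued by dietary EPA. The mutants sense the odor nearly normally but fail to reduce their attraction after prolonged exposure. That fits a role for these lipids in adaptation of the AWC pathway, possibly through lipid signaling or TRPV channels such as OSM-9, although your assay would not locate the mechanism. Describe EPA as sufficient for rescue, since its metabolites or other polyunsaturated fatty acids might do the same job, and feeding throughout growth leaves open whether it acts during development or in the adult.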